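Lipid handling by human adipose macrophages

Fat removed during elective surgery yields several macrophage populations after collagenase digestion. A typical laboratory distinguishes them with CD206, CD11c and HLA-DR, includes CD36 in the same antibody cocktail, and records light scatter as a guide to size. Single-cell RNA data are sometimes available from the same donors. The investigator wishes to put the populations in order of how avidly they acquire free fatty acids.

Such measurements come from intact cells labeled on ice, where antibody reaches only the CD36 already exposed. Uptake happens in the warm, and the surface can change quickly. Mouse MHCII-high macrophages display additional CD36 within 20 minutes at 37 °C. Indeed, in the naive mouse peritoneum, the small, CD36-dim MHCII+CD206+ subset outdoes the large F4/80-high residents in fatty acid uptake. Its higher CPT1A, mitochondrial potential and Cd36/Pparg expression give the correct order, while size and surface staining invert it.

Whether human fat shows this inversion must be checked directly. Begin by staining a fixed, permeabilized aliquot for CPT1A and consulting the CD36 and PPARG transcripts. Treat these as a provisional ranking. Next, incubate one million live cells for 20 minutes at 37 °C in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. Wash twice in cold BSA buffer, add viability and subset stains, and acquire at once. Order the populations by BODIPY signal within each donor. Crediting that uptake to CD36 requires blockade or deletion.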